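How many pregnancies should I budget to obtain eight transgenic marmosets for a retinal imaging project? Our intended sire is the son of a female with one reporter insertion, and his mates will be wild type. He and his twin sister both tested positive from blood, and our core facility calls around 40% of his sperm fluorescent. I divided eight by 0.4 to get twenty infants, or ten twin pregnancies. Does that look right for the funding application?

Your budget depends first on whether he carries the reporter, and neither test establishes that. Marmoset twins swap blood stem cells before birth, so his blood result could come from his sister. Non-carriers can even show sperm fluorescence of roughly the size you describe. Nobody knows how often, as the evidence is sparse, but your expected yield could be either half the infants or none.

Drop the 0.4 in either case. It reflects where a brightness peak sits against a gate. Even in true carriers, developing sperm share protein through cytoplasmic bridges, so glowing does not mean having the gene.

Treat him as unconfirmed and start a skin fibroblast culture. Freeze it, thaw it and regrow it for five days or longer to deplete blood-derived cells, then amplify the transgene with a host-gene control. His sister makes a useful check, because her culture should be free of the Y-linked gene SRY after identical treatment.

Next, run PCR on his sperm DNA with known positives and negatives. You want a sire whose sperm and fibroblasts both contain the transgene. If neither does, plan on no transmission and find another male. If bands are weak or the tissues disagree, purify the sperm and repeat, since his sister's immune cells could be in the semen.

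Now you can budget. With n inherited, unlinked, hemizygous insertions, the carrier fraction is 1 − 0.5^n. Your single insertion gives one half, so eight carriers take sixteen infants on average, or eight twin pregnancies, before allowing for chance and losses. If you substitute a mosaic founder, you will need test matings to estimate his rate.

As infants arrive, check the forecast using the same fibroblast procedure, because blood would overcount carriers. Finally, allow for assessing retinal expression separately. Some constructs are often silenced, so eight carriers may not give you eight animals you can image.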